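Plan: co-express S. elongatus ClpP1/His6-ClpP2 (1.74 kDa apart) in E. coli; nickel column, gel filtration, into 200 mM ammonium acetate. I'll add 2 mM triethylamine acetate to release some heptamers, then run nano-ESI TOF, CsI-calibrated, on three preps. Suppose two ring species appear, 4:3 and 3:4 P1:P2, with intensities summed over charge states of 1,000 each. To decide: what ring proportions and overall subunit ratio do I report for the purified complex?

Report approximately 50% of each ring and an overall P1:P2 ratio of 1:1, with the spread across the three preps. Equal amounts of 4:3 and 3:4 average to seven of each subunit per tetradecamer.

The rings differ by one subunit and roughly 1% in mass, so they should ionise and transmit similarly. Could triethylamine acetate favour one ring? That would require substantially different release or stability for nearly identical rings under mild conditions, and any tetradecamer containing one of each releases them equally. Even a true 60:40 split would only move P1 to about 51% of subunits, so the 1:1 ratio stands.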